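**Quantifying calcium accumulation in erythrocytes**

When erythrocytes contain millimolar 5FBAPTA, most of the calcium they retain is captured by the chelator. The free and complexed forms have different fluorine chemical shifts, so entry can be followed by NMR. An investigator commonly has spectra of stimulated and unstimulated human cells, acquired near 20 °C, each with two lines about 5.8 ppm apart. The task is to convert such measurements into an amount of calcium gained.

The telling detail is that the chelator was observed at 20 °C amid concentrated hemoglobin. Under these conditions, part of its calcium complex seems to associate with protein and gives no distinct line. The unseen material carries calcium, so its omission does not cancel in a ratio. Something like a third of the complexed calcium goes uncounted.

For a complete inventory, carbon monoxide-treated cells are washed free of external calcium and chelator, frozen, thawed and examined at 37 °C under fully relaxed conditions. A wide band, P, can then be fitted at 7–7.5 ppm alongside the free line, F, and the ordinary complex, B, provided baseline correction has left it intact. The occupied fraction is (B + P)/(F + B + P). Multiplication by the cellular chelator concentration, calibrated with added potassium salt, gives chelated calcium. Its rise from the starting value is the net gain, which is compared with that of unstimulated cells.

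Support for this interpretation is indirect. Each laboratory should measure P itself and confirm that it increases when an ionophore admits calcium.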